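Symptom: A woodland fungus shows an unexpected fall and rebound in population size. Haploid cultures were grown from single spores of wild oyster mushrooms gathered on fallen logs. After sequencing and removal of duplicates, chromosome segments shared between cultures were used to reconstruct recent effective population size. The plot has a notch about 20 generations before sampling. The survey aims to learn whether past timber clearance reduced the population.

Possible cause: Spores from one mushroom are siblings. Their shared segments are under 1.5 generations old, yet can depress IBDNe estimates near generation 20 even when correctly detected. A longer cutoff preserves those segments and worsens older estimates, so stay near 2 cM with hmmIBD.

Diagnosis: Simulate a steady population with matching sample size, marker density and recombination. Use its genealogies to discard true segments younger than 1.5 generations, plus overlapping calls in the same pair. Compare curves before and after for both true and called segments. A notch that largely fades in both implicates relatives.

Action: Real segment ages are unknown. Score pairs by total shared cM divided by map length, drop one culture from each high-scoring pair, and refit at several thresholds from 0.5 down to 0.25. Tune this unvalidated substitute in simulation, since removing too many cultures inflates recent sizes. Report the general trend, and attribute the notch to clearance only with independent support.

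Limits: Relatives are a partial explanation, and labs' findings are mixed. Verify the effect for your fungus with the simulation above.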